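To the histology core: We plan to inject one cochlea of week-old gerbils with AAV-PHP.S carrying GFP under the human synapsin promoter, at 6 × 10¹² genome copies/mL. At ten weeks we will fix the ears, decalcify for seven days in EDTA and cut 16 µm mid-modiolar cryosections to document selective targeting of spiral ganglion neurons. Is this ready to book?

Reply: Bone tearing the sections is the usual concern, but your week in EDTA covers that. What holds us back is that selectivity rests on one promoter's reputation. Such reputations come from a limited range of tissues, and unexamined cells may respond too. One mouse line used to delete genes in photoreceptors also deletes them in pigment epithelium and brain, probably causing defects that get blamed on photoreceptors.

Your overlooked cells are the inner hair cells. Thin mid-modiolar sections cross their row and catch only a few per turn, so you could report selectivity having barely looked.

The synapsin promoter does not confine this vector to neurons in gerbil pups. Expect most inner hair cells to be labelled as well. Please book 220 µm vibratome sections instead, cut perpendicular to the modiolus, and keep one per turn showing the hair cell row with its neurons. Stain for GFP, parvalbumin for neurons and calretinin for hair cells, then clear the sections and count positive and total cells of each type.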